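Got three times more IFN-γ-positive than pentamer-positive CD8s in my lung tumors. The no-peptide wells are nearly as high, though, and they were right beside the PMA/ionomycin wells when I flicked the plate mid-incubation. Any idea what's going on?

Most likely PMA/ionomycin splashed into the neighboring wells when you flicked the plate. Both work at tiny concentrations, so a droplet can activate CD8s of any specificity. I wouldn't use this run's IFN-γ numbers, even with background subtracted, but the pentamer result should stand if it came from a separate, unstimulated aliquot.

These are the causes to consider, likeliest first:

1. PMA/ionomycin carryover. Map IFN-γ by well position in your existing files. Higher values nearest the positive controls, or erratic replicates, would support this. Next time, put those controls on their own plate and add reagents by pipette, without flicking during stimulation.

2. Real activation without added peptide. Tumor cells and antigen-presenting cells in the digest can keep stimulating T cells. This should vary by mouse rather than position and be absent from spleen. Enriching CD8s before plating should reduce it, though cells recently activated in vivo may still make some IFN-γ.

3. Staining background. Dead cells and autofluorescent lung macrophages can spill into the gate, often as a dim smear or diagonal. Use a fixable viability dye, Fc block, a singlet gate and a myeloid dump channel with F4/80 or CD64.

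For the repeat, stimulate with about 1 µg/mL peptide for five hours, with brefeldin A present from the start so the plate can stay untouched. Include duplicate no-peptide wells with matched DMSO, an irrelevant peptide, spleen cells and an IFN-γ FMO. Also hold one aliquot on ice and stain it alongside the rest. If background disappears on the separate plate, carryover was the likely cause. If it appears only in incubated tumor cells, suspect real activation, and if the iced aliquot is just as high, check staining first.

Should IFN-γ still exceed pentamer once the controls are clean, the pentamer is probably missing cells with low affinity or downregulated TCRs. Pretreat the pentamer aliquot with 50 nM dasatinib for 30 minutes at 37°C, keeping it out of the stimulation wells because it blocks activation.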